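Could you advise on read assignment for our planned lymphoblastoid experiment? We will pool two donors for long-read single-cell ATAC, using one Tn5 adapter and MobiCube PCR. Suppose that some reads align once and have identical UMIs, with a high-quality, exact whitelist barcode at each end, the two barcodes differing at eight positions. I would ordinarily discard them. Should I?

Yes, discard them. The reads that people wrongly throw away have matching UMIs and agreeing cell barcodes, a class that supplies about half the usable reads in GM12878 dscNanoATAC. Yours carry two clearly different cell barcodes, so they cannot be assigned confidently to one cell, whatever produced them. Neither the UMIs nor the clean alignment resolves that, and choosing one end could credit the wrong donor. Compare both barcodes with the whitelist, remove every conflicting read, and deduplicate the remaining filtered alignments by cell and coordinates.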